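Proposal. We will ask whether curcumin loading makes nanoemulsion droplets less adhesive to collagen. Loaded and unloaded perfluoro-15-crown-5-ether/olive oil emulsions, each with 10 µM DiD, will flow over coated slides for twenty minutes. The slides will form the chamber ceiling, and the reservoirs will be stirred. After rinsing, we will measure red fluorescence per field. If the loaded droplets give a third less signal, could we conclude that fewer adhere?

Review. Most readers will worry that these dense droplets simply settle onto the collagen, but mounting it overhead answers that. My concern is that the additive you are testing sits in the same thin oil layer as your means of counting. When an intervention affects the production of a signal, the effect gets credited to whatever the signal represents. Bacterial promoters can seem weakly induced by oxidants, for instance, probably because the oxidants harm the reporter enzyme or its synthesis.

The chemistry differs here, but the inference is equally exposed. Your signal is droplet number multiplied by brightness per droplet. If curcumin lowers the second, you could report an anti-adhesive effect with just as many droplets on the slide.

In this formulation curcumin does lower DiD's brightness, and a separation of over 200 nm doesn't protect it. Its close relative DiR is practically unaffected. Neither the cause nor the size of the loss is established, so a drop of a third would not support your conclusion.

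Please add a dye selection stage, starting with DiR. Prepare independent pairs of batches that differ only in curcumin, and read triplicates from neat to 1:16 at fixed gain. Proceed if the blank-corrected ratio is indistinguishable from 1. If you must keep DiD, calibrate each formulation separately before comparing adhesion.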